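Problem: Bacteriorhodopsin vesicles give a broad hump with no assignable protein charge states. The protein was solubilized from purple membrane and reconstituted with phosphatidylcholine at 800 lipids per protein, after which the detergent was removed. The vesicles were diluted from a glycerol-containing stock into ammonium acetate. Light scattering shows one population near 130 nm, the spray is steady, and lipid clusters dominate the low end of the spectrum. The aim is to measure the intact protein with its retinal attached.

The customary first fix is to remove residual glycerol and add a strong supercharging agent. Go ahead with it.

That fix deserves second thought when vesicles come straight from cell membranes. With roughly 30–50 lipids per protein, they have little lipid to shed and are prone to aggregation, so 5% (v/v) glycerol is useful as a stabilizer and weak supercharger. Exceptionally protein-rich membranes may need no agent at all. Here, however, reconstitution has raised the ratio to 800, and the protein's crowded origin no longer matters. These are ordinary lipid-rich proteoliposomes.

1. Exchange the sample fully into ammonium acetate.
2. Add 3-nitrobenzyl alcohol to 0.1% and mix gently.
3. Load a fresh emitter of the same aperture, and return it to the same position.
4. Increase in-source activation gradually, stopping when a protein charge series separates from the lipid background.
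5. Check the deconvolved mass against that expected for the mature protein with retinal.

If the protein begins to fragment during survey scans, reduce the activation.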